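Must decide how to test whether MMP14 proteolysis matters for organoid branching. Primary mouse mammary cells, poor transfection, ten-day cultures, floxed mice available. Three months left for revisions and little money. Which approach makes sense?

I'd delete Mmp14 in your floxed organoids with adenoviral Cre and compare that with catalytic inhibition in the same preparations. This needs no transfection, cloning or breeding. Deletion tests whether the protein matters, while inhibition tests proteolysis, an important distinction because MMP14 also has noncatalytic roles.

- Infect fresh organoids in suspension for one to two hours with Ad-Cre-GFP or Ad-GFP, piloting MOIs of about 10, 30 and 100. Check deletion at day three and day ten, since undeleted cells can take over branches.
- Treat control and deleted organoids with vehicle or 10 µM GM6001, refreshed every two days. It is cheap but broad, so follow up with a selective MMP14-blocking antibody such as DX-2400 if you can get some. Otherwise compare TIMP2, which inhibits MMP14, with TIMP1, which largely spares it. Avoid NSC405020, which targets the hemopexin domain.
- Keep your paper's matrix and growth factor, typically 2.5 nM FGF2, and add a collagen I condition at 2 to 3 mg/ml. Branching in Matrigel may need little collagenolysis.
- Score about 50 organoids per condition blind, in at least three independent preparations, with preparation as your n. Record size and viability too, and stain for cleaved collagen to confirm inhibition.

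If deletion and selective inhibition reduce branching similarly, with no further effect when combined, you have good evidence for MMP14 proteolysis. An effect of deletion alone, despite verified inhibition, suggests a noncatalytic role. If only inhibitors work, suspect other metalloproteinases or undeleted cells, including stroma.

Lentiviral rescue with wild type versus inactive E240A is worth adding if the reviewer explicitly requested it or the results diverge. Include a construct lacking the catalytic domain, since E240A could fail through altered conformation or partner binding. Rescue by either inactive construct argues that proteolysis is dispensable. Request the plasmids now, as it means transducing dissociated cells, reaggregating them and matching surface expression. Otherwise, allow three weeks for the pilot and six for overlapping replicates, leaving about a month for repeats and writing.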